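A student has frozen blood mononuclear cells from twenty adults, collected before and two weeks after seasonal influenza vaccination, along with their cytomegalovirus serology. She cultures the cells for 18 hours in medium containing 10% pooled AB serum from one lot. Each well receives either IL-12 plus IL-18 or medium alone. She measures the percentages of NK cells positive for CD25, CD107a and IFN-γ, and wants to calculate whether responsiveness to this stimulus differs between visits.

Begin with what makes a cell score positive. As rough bookkeeping, the percentage in a stimulated well at visit v is

P(v) = B(v) + C(v) + A(v),

where B is background, C is the antibody-independent response and A is the response to IgG bound to added antigen.

When the stimulus is influenza antigen, A is large for CD107a and CD25, because pooled adult serum already contains specific IgG. A fixed lot keeps it nearly constant, and the markers barely change after vaccination. CD25 then reflects IgG and type I interferon, with no detectable IL-2 dependence. That experiment calls for IFN-γ in intact and protein G-depleted serum, plus paired plasma on the same cells, analyzed by vaccine type, for antibody effects.

Her wells, however, receive only cytokines. Anti-influenza IgG has no antigen to bind, so A = 0 and the ordinary paired analysis follows.

1. Gate live NK cells consistently across each donor's visits, which should be thawed and run together so that handling does not mimic a change.
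2. Take the medium-only well as B(v). It includes any background caused by the serum itself.
3. Calculate C(v) = P(v) − B(v) for each marker.
4. Calculate D = C(two weeks) − C(baseline) for each donor.
5. Report the average D with a confidence interval, and apply a paired test, allowing for the three markers examined.
6. Show D by cytomegalovirus status as well, since that infection shapes NK responses to cytokines.

One intact serum lot is the right choice, and neither depletion nor a plasma exchange is needed. D estimates the change in cytokine responsiveness, and CD25 and CD107a can be read at face value for that purpose.

Reports of NK enhancement after vaccination vary between laboratories, so she should not presume that D will be positive. She can check any shift against the scatter between replicate wells.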